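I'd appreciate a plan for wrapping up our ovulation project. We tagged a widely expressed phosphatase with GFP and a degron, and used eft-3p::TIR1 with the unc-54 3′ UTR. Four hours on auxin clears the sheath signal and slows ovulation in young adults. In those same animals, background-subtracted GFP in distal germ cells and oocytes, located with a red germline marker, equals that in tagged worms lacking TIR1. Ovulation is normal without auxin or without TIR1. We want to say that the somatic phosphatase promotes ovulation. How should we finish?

Your germ cells retain their full signal in the very animals that ovulate slowly, and your reference lacks TIR1. That supports the reading you propose.

This driver causes trouble when it removes a target from germ cells as well as the soma, as it can under prolonged auxin. A phenotype alone then leaves the site uncertain, and one needs germ cell measurements and a comparison of germline-only with single-tissue depletion. The evidence involves one target and is mixed across labs, so each protein and exposure needs its own check. Your images already provide it, and germline loss is absent here.

I would finish as follows.

1. Keep the auxin dose, four-hour exposure and adult stage unchanged, since those are the conditions your images describe.
2. Complete independent repeats of the ovulation assay. Include both existing controls, and score the recordings without knowing the treatment.
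3. Present your existing fluorescence data as the fraction remaining, calculated as (test − background)/(reference − background). The reference is the tagged strain without TIR1, and background comes from untagged animals with the driver and marker. Show sheath and germ cell values side by side.
4. Plot ovulation rates for individual animals, and estimate the effect of auxin with TIR1 relative to its effect without TIR1.
5. State that somatic depletion slows ovulation while germline phosphatase is preserved, and conclude that the somatic protein promotes ovulation.

Keep the claim at the level of the soma, because eft-3p acts in many tissues besides the sheath. Your result also leaves open whether the germline protein has some function of its own. Neither point calls for more strains before you write up this conclusion. If you later move to longer exposures, check the germ cell signal again under those conditions.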